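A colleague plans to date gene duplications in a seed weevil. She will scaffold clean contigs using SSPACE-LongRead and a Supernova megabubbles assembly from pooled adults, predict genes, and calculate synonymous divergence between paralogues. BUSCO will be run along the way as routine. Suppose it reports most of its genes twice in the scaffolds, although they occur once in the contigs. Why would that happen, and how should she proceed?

This combination of tool and guide produces false duplicates, inflating both assembly length and gene count. That is established in one weevil species, and the size of the effect may differ in hers. Any false pairs would enter her analysis as duplication events that never occurred.

Megabubbles export writes alternative haplotypes into the same file. The likeliest explanation is that scaffolding then installs them as separate loci, though it remains possible that the combining step makes copies even from a clean guide.

She should first tabulate BUSCO duplication and total length for the contigs, the guide and the output, leaving out scaffolds under 250 bp. She also needs a k-mer genome size estimate from one individual. An output with low duplication and a length that fits the estimate can stay.

In the case supposed, she should go on to map reads to an assembly containing each suspect gene once, and compare its depth with that of single-copy genes. Roughly double depth supports a real pair, which belongs in her analysis. Equal depth marks the extra copy as false, without revealing which step made it.

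If the copies are false, another round of scaffolding is no assurance of repair, because the BUSCO duplication score can fall while the excess sequence stays. She should assemble linked reads from one weevil, export with pseudohap2, and take one pseudo-haplotype as the reference itself. For a single individual's reads, this export cuts duplication sharply relative to megabubbles at no cost to BUSCO completeness.

That reference needs its own inspection for duplicated BUSCOs, half-depth regions and length beyond the k-mer estimate. Where these indicate retained alleles, she should run Purge Haplotigs and inspect it again, as she should after any later scaffolding. She should then date paralogues on the version that passes.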